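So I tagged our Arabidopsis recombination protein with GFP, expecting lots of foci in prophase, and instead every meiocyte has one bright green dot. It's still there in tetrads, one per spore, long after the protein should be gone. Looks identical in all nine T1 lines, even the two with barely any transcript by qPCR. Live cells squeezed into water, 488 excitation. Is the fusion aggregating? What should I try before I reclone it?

My best bet is that the dot is autofluorescence. Arabidopsis meiocytes, tetrad spores and young microspores can each carry one green dot without any transgene, and it usually disappears around the mid-uninucleate stage. An aggregate should vary with expression, whereas yours is identical in nine lines, including two that barely express. The native dot may not show in every background or setup, so before recloning, image untransformed plants at the same stage with the same mounting and settings. If the dot is there, that settles it. A lambda scan also helps, since GFP peaks near 510 nm, while autofluorescence is usually broader and often bright under 405 nm excitation.

If wild type is clean and the spectrum fits GFP, aggregation or nucleolar accumulation becomes plausible. Use DAPI and brightfield to locate the dot, and try buffer with about 5% sucrose and minimal pressure, because squeezing into water stresses meiocytes.

The missing foci are a separate problem. Recombination foci are often too faint to see live, especially with exposure set for a bright dot. Take your best expressers, select leptotene to pachytene cells from buds of roughly 0.3 to 0.4 mm, collect at about 500 to 530 nm and let the dot saturate. If you still see nothing, immunostain spreads with anti-GFP and anti-ASY1, alongside wild type.

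Meanwhile, cross the construct into the mutant. Rescue would mean the fusion works and detection is the limitation. I would only reclone if expressing lines fail to complement, and would then move the tag to the other end, using monomeric GFP and the native genomic context.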